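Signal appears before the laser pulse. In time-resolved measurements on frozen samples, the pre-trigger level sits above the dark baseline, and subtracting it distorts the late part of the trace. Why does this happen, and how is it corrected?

Usually the sample is still decaying from the previous pulse, because triplets can live for seconds when frozen. Subtracting that level removes real signal. Cut the repetition rate tenfold to distinguish the causes:

1. If the level falls, it is carryover. Space pulses by at least five of the longest lifetimes and subtract a laser-blocked baseline recorded after full decay.
2. If it persists and also appears in a solvent blank, suspect flashlamp light or laser leakage. Add a shutter or filter.
3. If it lingers for minutes with the laser blocked, suspect trapped radicals or charges. Thaw, refreeze and reduce the dose.

If you can't slow down, subtract the true dark baseline and fit a periodic model that includes earlier pulses. This can also rescue existing data.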